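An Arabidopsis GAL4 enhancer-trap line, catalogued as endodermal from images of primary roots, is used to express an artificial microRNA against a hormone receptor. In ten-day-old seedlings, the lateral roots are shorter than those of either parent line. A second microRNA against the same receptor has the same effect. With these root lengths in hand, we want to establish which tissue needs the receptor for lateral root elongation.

First count which cells the line labels in lateral roots at ten days. The reason follows from how a short root is produced.

The microRNA is made wherever GAL4 is active. The receptor declines in those cells, and growth slows if enough of them needed it. As a rough additive model, the loss of length is

D = c₁e₁ + c₂e₂ + …,

where each c is the fraction of a tissue reached and each e is the effect of knockdown throughout that tissue. Let tissue 1 be the endodermis. Reading D as an endodermal effect assumes that the other terms vanish. The catalogue cannot guarantee this, since expression can change with age and root type. A second microRNA leaves every c unchanged, so it cannot test the assumption either. The procedure therefore has to measure c.

1. Cross the line to a UAS nuclear reporter distinguishable from any marker it already carries, since nuclei are easy to count.
2. Match the experiment's age, medium, light and temperature. Image lateral roots through their full depth, and score primary roots separately.
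3. Assign every cell to a tissue by position and shape, using a wall stain with the reporter hidden.
4. Estimate each tissue's coverage, c, as its labeled cells divided by all its cells. Check the totals against the expected anatomy to catch missed layers.
5. Calculate specificity as labeled endodermal cells divided by all labeled cells.
6. State that the receptor is required in the line's expression domain, naming every substantially labeled tissue.
7. Remove competing terms by repeating the knockdown with similarly verified lines that separate those tissues. A defect that persists when only the endodermis is targeted supports an endodermal requirement.

The last step is needed because counting measures c and says nothing about e. An additional labeled tissue could account for all, some or none of the shortening.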